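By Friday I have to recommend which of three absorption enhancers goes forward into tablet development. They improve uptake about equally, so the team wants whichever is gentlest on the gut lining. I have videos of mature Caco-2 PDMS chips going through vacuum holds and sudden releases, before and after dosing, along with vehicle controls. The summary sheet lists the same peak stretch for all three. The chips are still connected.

I can't call this a tie, because PDMS fixes peak stretch even over ruined tissue. Intact epithelium can, however, prolong recoil by around half. I'll fit each release, after any jump, to ε(t) = ε_rest + A·exp(−t/τ_c), then trypsinize and remeasure with the connections untouched. The enhancer that best preserves τ_c above its chip's cell-free baseline is my provisional choice. Since this readout doesn't work in every lab, I'll rank them only if vehicle controls stay clearly above baseline, the differences exceed replicate scatter, and junction imaging agrees.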